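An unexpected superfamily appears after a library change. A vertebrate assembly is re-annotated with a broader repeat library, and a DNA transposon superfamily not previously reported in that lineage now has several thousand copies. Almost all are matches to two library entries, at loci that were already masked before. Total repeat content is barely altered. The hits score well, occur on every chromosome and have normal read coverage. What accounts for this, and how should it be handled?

Most likely, two misclassified or chimeric library entries have taken over repeats that previously had another name. The masker reports the best scoring match and inherits its label, which explains the unchanged total. Good scores, wide distribution and normal coverage show that the repeats are real, but do not validate their classification.

1. Intersect the hits with the old annotation. One dominant former family suggests relabelling, whereas formerly unknown repeats leave room for a real new assignment.

2. Plot hit coverage along both entries. A pile-up in one segment suggests a chimera, or an embedded SINE or satellite.

3. Check each entry's source and search all six frames for protein domains. Mutator labels are particularly doubtful in vertebrates. Confirm that the catalytic residues and surrounding blocks align with trusted transposases, excluding these two entries from your references so that they cannot validate themselves. The genomic hits should cover a transposase of the claimed superfamily if they are to provide protein evidence.

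4. If doubt remains, align 20 to 50 of the longest copies with 1 to 2 kb of flanking sequence, rebuild the consensus, and examine its termini and target site duplications. Also search the assembly by tblastn with trusted transposases.

Relabel, trim or remove faulty entries, rerun the masking, and notify the library's curators. Report the superfamily as new to the lineage only if structure and transposase phylogeny support it. Otherwise, retain the earlier classification where justified, or call the copies unclassified. In that case, list the superfamily as "none confirmed" and footnote the raw count, since ancient or nonautonomous elements may have lost the domain.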